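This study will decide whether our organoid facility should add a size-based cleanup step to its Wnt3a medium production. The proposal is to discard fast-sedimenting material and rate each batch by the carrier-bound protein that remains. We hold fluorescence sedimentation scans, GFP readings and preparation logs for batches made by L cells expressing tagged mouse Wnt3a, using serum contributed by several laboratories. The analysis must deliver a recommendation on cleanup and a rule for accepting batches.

1. **Classify every batch by whether its serum was heated.** Inactivation at 56 °C impairs formation of the Wnt3a–afamin complex, leaving a smaller 7 S peak and predominantly high-molecular-weight material. Rating batches by that peak could therefore reject useful medium merely because of serum handling.

2. **Measure the effect locally.** We will split one lot before culture into unheated, heated, and heated plus purified afamin conditions, with nonexpressing controls. Supplementation should rescue the complex, and afamin immunodepletion of a further portion should reduce it.

3. **Preserve the assemblies.** Samples in low-fluorescence medium will run at 42,000 rpm and 20 °C, with neither detergent nor concentration.

4. **Standardize the distributions.** We will fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are measured viscosity and density, v̄ is partial specific volume, and w indicates water at 20 °C.

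5. **Assign and integrate.** The control's 4.2 S peak is albumin-associated background, 7.0 S is the afamin complex, and 9.6 S is a probable trimer, followed by larger forms. Monomer should be negligible. We will compare area fractions, because heights understate the broad, fast region, which holds about half the signal even with intact afamin. Larger peaks move on dilution and will receive no masses.

6. **Test what would be discarded.** We will compare reporter activity per background-subtracted GFP fluorescence, expecting little change when afamin is lost. Co-culture with cells secreting the Frizzled8 cysteine-rich domain should move signal to about 6.0 S. Co-culture with sFRP2 producers should move less, to about 5.4 S.

7. **Decide.** If the assemblies prove active and dissociable, we will omit cleanup and accept batches on activity. Users who specifically need the complex will receive medium made with unheated or supplemented serum.

Some large species may include serum components, and the evidence chiefly concerns tagged mouse Wnt3a in L cells. Other Wnts will require separate testing.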